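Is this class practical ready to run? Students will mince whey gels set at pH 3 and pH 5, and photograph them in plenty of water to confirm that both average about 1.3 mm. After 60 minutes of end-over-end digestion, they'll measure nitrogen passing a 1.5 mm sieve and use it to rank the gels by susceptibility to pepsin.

Best answer: Not quite, because the sizes are matched under conditions that the sieved samples never experience. Things that are equally small when spread apart can behave very differently if one kind gathers into groups.

Your water bath would hide that difference. Students would probably see less pH 3 gel pass and call it pepsin resistant, although it can undergo more early hydrolysis than the other.

The pH 3 mince is sticky and probably stays on the mesh as clumps, while equally fine pH 5 mince goes through. Add an imaging tube for each gel. Have students pour it gently into a dish at 60 minutes and photograph it in its own fluid before any dilution, measuring each clump whole. Try this yourself first, since the imaging is unvalidated. For the pepsin ranking, measure free amino groups and record the digest's pH.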